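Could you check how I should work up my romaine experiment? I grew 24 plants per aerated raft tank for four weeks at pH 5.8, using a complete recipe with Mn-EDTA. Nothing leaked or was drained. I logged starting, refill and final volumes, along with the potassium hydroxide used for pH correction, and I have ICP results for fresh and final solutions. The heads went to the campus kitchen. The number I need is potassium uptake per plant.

You can calculate this from your solution records. Equating depletion with uptake becomes unreliable for manganese, because anywhere from none to over half of what leaves the solution may never be found in the plants, even with a chelate and steady pH. A manganese estimate would require dry masses and tissue analysis. Your element is potassium, which stays soluble, and like most nutrients it can be expected to balance within about 10%.

Work through each tank separately.

1. Multiply the starting volume in liters by its measured potassium concentration in mg/L. Use the ICP value, since a mixed batch can differ from its recipe.
2. Multiply each refill volume by the measured concentration of that batch, and add up the results.
3. Include the potassium hydroxide. Each millimole supplies 39.1 mg of potassium, so multiply milliliters dosed by molarity by 39.1. Leaving this out would understate uptake.
4. Add those three amounts to obtain total input.
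5. Multiply final concentration by final volume to obtain the potassium remaining. Use the volume recorded at harvest, because the tank may have been below its fill line.
6. Calculate uptake per plant in mg as (total input − potassium remaining) / 24.
7. Average the tank results and report their spread. Plants sharing a solution give you one estimate between them, so the tank is your replicate.

Before finishing, check that dilution factors were applied to the ICP readings and that no refill is missing from the log. Either mistake would pass straight into your answer.

In the methods section, say that potassium uptake was estimated from solution depletion, including additions for pH control. The figure covers the whole plant, roots included, over the four weeks in the tank. You do not need to grow another crop for tissue samples.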